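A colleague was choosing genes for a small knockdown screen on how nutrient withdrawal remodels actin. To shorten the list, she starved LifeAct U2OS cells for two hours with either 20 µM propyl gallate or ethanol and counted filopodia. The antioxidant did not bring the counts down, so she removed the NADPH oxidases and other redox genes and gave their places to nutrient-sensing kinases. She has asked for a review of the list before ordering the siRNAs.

Keep the redox genes for now, because this pilot cannot exclude them. Propyl gallate actually increases filopodia in starved U2OS cells. It probably acts like superoxide dismutase, turning superoxide outside the cell into H₂O₂, which enters and signals. Counts can therefore stay high in a response that depends on oxidants.

Base the order on three comparisons, each lasting two hours:

1. Starve cells with and without 60 µg/mL catalase, which removes external H₂O₂. This comparison matters most.
2. Incubate fed cells with and without 0.2 mM H₂O₂.
3. Give propyl gallate to fed cells, starved cells, and starved cells with catalase, matching the ethanol.

From each repeat's mean counts, calculate inhibition as (starved − starved with catalase) / (starved − fed). If catalase suppresses induction and peroxide reproduces it, redox genes belong in the screen. Loss of the gallate enhancement with catalase adds confidence. An oxidase source is only inferred, so those knockdowns would be especially informative. Even if catalase does nothing, intracellular oxidants remain possible.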